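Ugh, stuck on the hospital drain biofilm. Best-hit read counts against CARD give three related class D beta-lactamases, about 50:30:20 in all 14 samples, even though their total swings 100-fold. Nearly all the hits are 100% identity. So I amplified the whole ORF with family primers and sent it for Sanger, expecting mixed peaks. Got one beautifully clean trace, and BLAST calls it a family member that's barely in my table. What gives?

Trust the Sanger. You almost certainly have one dominant allele, and your three hits may be partial copies of it. In CARD v3.1.4, for example, OXA-33 and OXA-140 are shortened duplicates of OXA-4. Reads from shared regions match several CARD entries perfectly, and best-hit counting breaks those ties arbitrarily, giving a fixed ratio at any abundance.

- Align the three references with the full-length allele BLAST named. Shorter, otherwise identical entries are duplicates.
- To confirm, map reads from a few high-count samples to your Sanger sequence alone. Expect even coverage and no variants.
- If you see mixed sites, your primers probably missed a relative, so assemble the reads and check the primer sites.
- Before naming it, check for a 100% protein match to a full-length reference, since one substitution can change the spectrum. Assemble the ends from your reads, because primers overwrite them.

If the pileup is clean, sum the family's counts and report that one allele, listing the merged labels. Collapse your other allele-rich families too, as they'll have similar ties.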